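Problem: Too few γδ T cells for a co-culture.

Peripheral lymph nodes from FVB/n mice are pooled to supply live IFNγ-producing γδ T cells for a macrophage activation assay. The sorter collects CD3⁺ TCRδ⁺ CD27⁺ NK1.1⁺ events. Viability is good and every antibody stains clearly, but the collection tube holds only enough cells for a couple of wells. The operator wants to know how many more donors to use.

Likely cause: The NK1.1 requirement is discarding usable cells. This marker favors CD27⁺, IFNγ-biased γδ T cells in C57BL/6J mice, but in FVB/n lymph nodes and lung it favors CD27⁻, IL-17-biased cells. Requiring it here has no demonstrated benefit and may concentrate IL-17-biased contaminants, however clean the staining looks.

Remedy: Change the gates before adding donors.

1. Select live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes.
2. Place the CD27 boundary using a fluorescence-minus-one control.
3. Collect all CD27⁺ cells, whatever their NK1.1 signal. Save CD27⁻ cells for comparison.
4. Check that few collected cells are CD3-bright and PD-1-high, a pattern suggesting Vγ6⁺ contamination.

Do not swap in NKG2D, which favors CD27⁻ cells in both strains.

Verification: Stimulate spare cells for three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. Expect enrichment only. Evidence for the strain difference is limited, and neither NK1.1 fraction within the FVB/n CD27⁺ gate is known to make more IFNγ, so test both before excluding either.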